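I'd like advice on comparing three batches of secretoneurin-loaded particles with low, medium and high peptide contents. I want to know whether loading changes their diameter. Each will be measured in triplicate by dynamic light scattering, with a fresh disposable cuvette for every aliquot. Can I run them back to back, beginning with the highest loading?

Yes, you can. Running a concentrated sample first would deserve thought if you were quantifying the peptide by C18 HPLC. There, an acidic 33-residue peptide has been reported to pass from one injection into the next despite a strong acetonitrile gradient. That calls for blanks after concentrated injections and sometimes a protamine spike in all standards and samples.

Your aliquots each get a new cuvette. They share no needle, tubing or column, so that route between samples is absent. Adding protamine could also change the very particle sizes you want to compare.

Dilute each batch in the same filtered medium, using a new tip each time. Enter the medium's viscosity and refractive index, let the cuvette reach the set temperature, and check for bubbles. Record the mean hydrodynamic diameter and polydispersity index, and inspect the correlation curves for signs of dust or settling.

Go ahead in your planned order, with no spike and no extra blanks.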